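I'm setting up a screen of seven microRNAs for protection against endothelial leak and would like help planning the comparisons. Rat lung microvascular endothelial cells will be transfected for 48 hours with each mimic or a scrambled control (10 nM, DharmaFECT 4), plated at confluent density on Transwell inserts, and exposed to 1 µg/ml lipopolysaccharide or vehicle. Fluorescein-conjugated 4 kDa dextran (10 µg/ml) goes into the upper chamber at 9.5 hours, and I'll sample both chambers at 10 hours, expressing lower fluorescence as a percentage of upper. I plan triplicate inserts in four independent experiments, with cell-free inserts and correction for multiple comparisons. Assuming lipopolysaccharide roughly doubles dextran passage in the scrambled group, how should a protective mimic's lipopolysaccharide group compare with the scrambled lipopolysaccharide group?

A protective mimic should give a lower percentage of dextran passage than the scrambled lipopolysaccharide group. If scrambled vehicle is set to 1 and scrambled lipopolysaccharide is about 2, half protection would read about 1.5 and complete protection about 1, provided the mimic leaves baseline permeability unchanged.

Lipopolysaccharide loosens endothelial junctions, and 4 kDa dextran crosses mainly between cells, so preserving those junctions reduces the amount reaching the lower chamber. Your 30-minute tracer window should keep the chambers far from equilibrium, making the ratio a good measure of permeability at around 10 hours. The cell-free inserts will show how much passage the membrane alone allows.

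Average the triplicate inserts within each experiment and analyse the four experiments as blocks, comparing each mimic with scrambled under lipopolysaccharide using Dunnett's correction. Also compare each mimic's rise over its own vehicle group with the scrambled rise. A smaller fold rise indicates a blunted response to lipopolysaccharide, while proportionally lower passage in both conditions indicates a generally tighter barrier.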